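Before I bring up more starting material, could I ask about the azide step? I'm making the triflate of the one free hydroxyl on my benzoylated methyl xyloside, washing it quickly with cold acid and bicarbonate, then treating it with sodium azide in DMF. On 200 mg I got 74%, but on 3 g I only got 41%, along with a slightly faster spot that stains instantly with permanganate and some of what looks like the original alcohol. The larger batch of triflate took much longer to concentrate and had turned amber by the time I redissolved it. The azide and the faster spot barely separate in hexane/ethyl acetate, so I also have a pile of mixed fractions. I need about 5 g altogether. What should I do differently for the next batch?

Your triflate probably decomposed during the long concentration. The permanganate-active spot fits an elimination product, and the alcohol suggests hydrolysis or incomplete triflation, so check conversion by TLC before workup.

Run 1 g portions, proving one first. Wash out all the pyridine cold, dry well and evaporate at 20 °C or below. Remove dichloromethane completely, since it forms explosive diazidomethane with azide. Immediately dissolve in cold, dry DMF, add 3 to 5 equivalents of sodium azide and let it warm to room temperature. If elimination persists with pale triflate, try tetrabutylammonium azide in toluene.

For the mixed fractions, try toluene/ethyl acetate. Failing that, treat a sample with catalytic osmium tetroxide and NMO, which makes the alkene more polar and leaves the azide intact.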